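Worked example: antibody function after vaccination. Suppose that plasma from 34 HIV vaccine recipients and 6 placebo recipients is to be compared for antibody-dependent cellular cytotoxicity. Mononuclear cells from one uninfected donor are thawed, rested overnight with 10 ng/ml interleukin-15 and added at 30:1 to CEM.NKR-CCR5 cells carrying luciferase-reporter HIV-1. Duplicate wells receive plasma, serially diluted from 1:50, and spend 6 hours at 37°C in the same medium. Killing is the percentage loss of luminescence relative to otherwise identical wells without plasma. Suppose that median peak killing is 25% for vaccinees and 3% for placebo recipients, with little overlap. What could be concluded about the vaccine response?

The obvious reading is that vaccination induced antibodies that direct killing of HIV-infected cells. Median peak killing is 22 percentage points higher in vaccinees than in placebo recipients, and the groups barely overlap.

One might wonder whether interleukin-15 produced some of that killing, since it activates natural killer cells, which can attack infected targets without any antibody. To create a false vaccine response, however, this extra killing would have to occur in wells containing vaccinee plasma while sparing the comparison wells. Every well receives the same donor's cells, treated in the same way. Antibody-independent killing therefore also occurs in the wells without plasma, and is already included in the baseline from which percentage loss is calculated. If the activated cells instead responded to ordinary antibodies or other components of plasma, placebo samples would show it too. Their median is only 3%, even after taking the peak of each dilution series, which leaves far too little nonspecific activity to explain 25%.

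Interleukin-15 may make the effectors more responsive to bound antibody, so the exact percentage belongs to these assay conditions, but that response still requires antibody that recognises the targets.

The straightforward conclusion holds. The vaccine elicited plasma antibodies that mediate cellular cytotoxicity against cells infected with this reporter virus, with median peak killing of 25% compared with 3% after placebo.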